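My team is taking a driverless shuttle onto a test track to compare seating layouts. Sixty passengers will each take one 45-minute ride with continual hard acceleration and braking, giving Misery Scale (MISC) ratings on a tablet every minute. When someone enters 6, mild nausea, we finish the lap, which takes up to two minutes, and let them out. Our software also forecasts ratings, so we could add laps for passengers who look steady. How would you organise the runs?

Start by dropping the idea of finishing the lap. A passenger at 6 may be less than 30 seconds from retching or vomiting, because the scale ranks symptoms without timing them. Even an immediate halt may come too late.

Your main decision is whether sickness on board is acceptable. If it is not, pull up as soon as anyone reports 5 or above, or 4 if you would sacrifice data for more caution. These limits are precautions that remain untested. Let passengers report aloud at any moment, as the tablet could miss the whole climb.

If you retain 6, treat vomiting as part of the job. Expected cases equal passengers times risk. Using 6–25% for a single ride gives about four to fifteen of your sixty. Write the consent form and plan vehicle cleaning around fifteen. Should people return for several layouts, anticipate roughly a quarter being affected at least once. Under strong, sustained motion, most will reach your threshold.

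Do not add laps on the software's advice. Conventional fast-and-slow accumulation models are built to flatten out, whereas passengers can look steady and then deteriorate suddenly. Fit each person's ratings with MISC = a·t^b, where t is elapsed time. An exponent above 1 flags the accelerating responses that such models predict worst, but a lower one is no clearance to continue.

Shorter rides can still separate the layouts. Where ratings climb steadily, compare the last rating divided by ride duration. For gauging individual susceptibility, fitting the record as far as 3 appears useful, while 2 is too early.

Before the main runs, hold a pilot and continue recording after passengers step out, or you will miss the very events you need to count. Tally them per passenger and per ride, and tighten the limit as needed. Zero among n leaves an upper bound near 3/n, so fifteen trouble-free passengers cannot exclude 20%. This check matters because the planning rates come from scant laboratory evidence without vision, and a shuttle with windows may behave differently.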